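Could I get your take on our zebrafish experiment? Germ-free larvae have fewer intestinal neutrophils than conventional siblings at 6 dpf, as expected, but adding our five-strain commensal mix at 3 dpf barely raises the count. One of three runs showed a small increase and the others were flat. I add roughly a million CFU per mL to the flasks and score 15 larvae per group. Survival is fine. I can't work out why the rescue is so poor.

Your dose is typical, so I'd suspect poor colonization first, then the strains themselves.

- Plate homogenates of ten rinsed larvae individually at 6 dpf. If counts are low or one strain dominates, use fresh, washed cultures, adjust the ratios and inoculate at 4 dpf, when the gut is more fully open.
- The strains may colonize but not recruit neutrophils, or one may suppress the response, so test them singly.
- Noise could hide a partial rescue. Use three flasks per group, scoring 10 to 15 larvae from each blind.

Most usefully, add a germ-free group given parental tank water at 3 dpf. If that rescues, your mix is the problem, and I'd try a zebrafish Vibrio isolate. If it doesn't, score at 7 dpf and check whether your derivation treatment is too harsh.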